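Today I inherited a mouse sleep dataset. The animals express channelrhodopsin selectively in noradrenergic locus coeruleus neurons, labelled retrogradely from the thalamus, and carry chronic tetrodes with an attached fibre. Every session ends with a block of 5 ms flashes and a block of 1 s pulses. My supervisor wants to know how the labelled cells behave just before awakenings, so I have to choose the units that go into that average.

I'll admit every unit whose firing consistently rises during the 1 s pulses over the preceding second (paired permutation test, p < 0.01, matching waveforms), even if flashes do nothing. Weakly expressing cells simply charge slowly, and relayed excitation is unlikely because these neurons seem to suppress their neighbours. Requiring flash locking could remove a third to a half of my responders. Support comes largely from rat slices and varies between labs, so I'll check our mice for noradrenergic-only expression and for unresponsive neighbouring units, which would argue against general arousal.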